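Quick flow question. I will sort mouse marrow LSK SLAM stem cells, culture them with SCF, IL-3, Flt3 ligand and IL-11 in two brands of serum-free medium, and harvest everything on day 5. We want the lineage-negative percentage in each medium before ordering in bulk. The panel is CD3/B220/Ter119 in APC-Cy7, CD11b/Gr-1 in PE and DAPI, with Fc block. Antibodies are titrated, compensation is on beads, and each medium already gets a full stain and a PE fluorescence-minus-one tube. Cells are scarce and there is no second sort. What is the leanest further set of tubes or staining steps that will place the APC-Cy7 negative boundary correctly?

Neither existing tube shows the APC-Cy7 background directly, because both contain those antibodies. Beads establish compensation but cannot reproduce the background of cultured cells. These cytokines should yield few T, B or erythroid cells by day 5, so there may be no distinct positive population, only a dim shoulder that is hard to judge from the full stain. A tube omitting the APC-Cy7 cocktail supplies the missing reference.

Sharing that tube between media would save little. The two brands may produce cells of different size, granularity and autofluorescence, and a common boundary could turn that difference into an apparent difference in lineage negativity. Each medium should have its own. Five days of expansion should make a small aliquot affordable.

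Cyanine tandems can bind monocytes and macrophages despite Fc block, and a fluorescence-minus-one control would not reveal this. However, the cells liable to do so should be CD11b positive and already counted as lineage positive through PE. Extra APC-Cy7 signal on them cannot change the double-negative percentage, so a dye blocker or isotype tube would buy nothing, provided the boundary is drawn on PE-negative cells.

Tandem breakdown mainly sends signal into the APC channel, which is unused here. Spread from PE into APC-Cy7 should be small, and the control will include it anyway. DAPI already excludes sticky dead cells, and the antibodies are titrated. Fresh marrow would demonstrate positive staining, but its background would not locate the boundary for cultured cells.

Add one APC-Cy7 fluorescence-minus-one tube per medium, two tubes in total, each containing a small aliquot of day 5 cells with Fc block, the PE cocktail and DAPI. Set each medium's boundary on its live, single, PE-negative cells and apply it to the matching full stain. I am confident this is sufficient, with no extra staining steps.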